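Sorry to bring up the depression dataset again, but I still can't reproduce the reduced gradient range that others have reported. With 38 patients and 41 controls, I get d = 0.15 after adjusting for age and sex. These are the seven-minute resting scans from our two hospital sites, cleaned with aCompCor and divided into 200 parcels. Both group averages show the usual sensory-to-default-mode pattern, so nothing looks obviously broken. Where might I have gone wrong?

You may not have gone wrong anywhere. With 38 patients and 41 controls, your d of 0.15 has a 95% confidence interval of roughly -0.3 to 0.6, which includes both no effect and a moderate reduction. Imaging differences in depression tend to be small, and if the true effect were 0.3, you would have about 25% power. Reaching 80% would take around 175 people per group.

The likeliest thing shrinking a real effect is measurement noise, since seven minutes can give good group maps but unstable individual ranges. Correlate the ranges from the two halves of each scan. If agreement is poor, try projecting each person's connectivity onto a fixed template gradient. Also check individual maps against that template, because the first two gradients can swap without disturbing the average. Computing ten components and Procrustes aligning everyone to one reference usually handles this.

Next come site and motion, neither of which you list as a covariate. Add site and mean framewise displacement, plot the effect within each hospital, and repeat without people averaging above about 0.25 mm. I would run this check first, as it takes minutes and a substantial shift in d would point to confounding.

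Then compare your methods with the closest published study. Global signal regression can give different gradients from aCompCor alone, and vertexwise analyses retain extremes that 200 parcels average away. Match their denoising, sparsity, kernel and eigenvalue scaling in one planned rerun. Compare the patients too, since medicated or recurrent cases may differ from untreated first episodes, although your sample is too small for convincing subgroup tests.

As a secondary outcome, use the difference between mean default-mode and sensorimotor scores, which depends less on two extreme parcels. Write down these checks beforehand and report them all. If the estimate stays small, report it with its interval, say whether that includes the published effect, and consider pooling with a larger dataset such as REST-meta-MDD.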